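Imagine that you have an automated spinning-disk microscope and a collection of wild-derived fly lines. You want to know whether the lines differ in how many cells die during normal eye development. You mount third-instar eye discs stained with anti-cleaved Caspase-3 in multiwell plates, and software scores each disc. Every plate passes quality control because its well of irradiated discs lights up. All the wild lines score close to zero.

Most of us would first image more discs, hoping to resolve small differences. But automation repeats whatever bias the antibody has. Caspase-3 staining can leave normal eye discs almost empty while showing radiation damage clearly, so your quality check never tested the sensitivity you need.

Before running more plates, try anti-cleaved Dcp-1 at 1:200 on a few lines. Put siblings stained for Caspase-3 in other wells, since both antibodies are made in rabbit. Add phalloidin to find the furrow, and look just ahead of it, where Dcp-1 may expose a stripe of dying progenitors. This pilot matters because the stripe is not well established, and laboratories differ on whether they see it.

Next, have the software make maximum projections and score only the eye field ahead of the furrow, dividing positive pixels by total pixels. Lock the exposure and threshold. Validate any signal by checking that combined *reaper*, *hid* and *grim* knockdown nearly abolishes it. And if both antibodies show nothing? Then you have detected little death, and the lines could still differ.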